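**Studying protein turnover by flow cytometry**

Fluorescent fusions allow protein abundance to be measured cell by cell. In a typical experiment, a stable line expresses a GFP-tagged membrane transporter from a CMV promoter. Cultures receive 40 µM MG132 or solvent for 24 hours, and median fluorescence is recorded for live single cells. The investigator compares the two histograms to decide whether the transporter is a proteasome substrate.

A quick reading would take unchanged or reduced fluorescence as evidence against proteasomal degradation, and could dismiss a real substrate. Fluorescence reflects production as well as removal. Extended treatment at high concentration can deplete a transgene's mRNA despite its constitutive promoter, so the signal may drop severalfold where a rise was expected. Gating on live cells does not correct this.

Begin by titrating MG132 over 1–10 µM and 2–8 hours. Select the least exposure that raises polyubiquitin while sparing viability and transcript. For each cytometry sample, perform RT-qPCR on a parallel culture, using DNase, controls lacking reverse transcriptase, and references verified at equal RNA input. Compare the mRNA ratio, 2^(−ΔΔCt), with the background-subtracted fluorescence ratio.

When both decline, the histograms are inconclusive. Turnover must then be measured by a short chase, in which slower loss with both MG132 and epoxomicin supports proteasomal degradation. Blotting soluble and insoluble fractions checks for redistribution.

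The evidence for transcript loss comes from limited conditions, and some systems show increased CMV expression instead. The direction must be measured for each line.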